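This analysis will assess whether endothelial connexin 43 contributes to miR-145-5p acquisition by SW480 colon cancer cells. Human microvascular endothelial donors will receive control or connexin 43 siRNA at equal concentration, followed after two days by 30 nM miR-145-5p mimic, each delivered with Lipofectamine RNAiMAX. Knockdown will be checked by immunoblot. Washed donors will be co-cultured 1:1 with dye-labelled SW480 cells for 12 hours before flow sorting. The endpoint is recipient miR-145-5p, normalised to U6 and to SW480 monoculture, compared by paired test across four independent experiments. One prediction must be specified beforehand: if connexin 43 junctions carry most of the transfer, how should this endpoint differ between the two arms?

If I imagine this giving a wrong answer despite a convincing immunoblot, the first unseen step is donor loading. Knockdown donors that took up less mimic would pass on less, imitating blocked transfer. But both arms receive the same siRNA concentration and lipid, two days before the mimic, so any general effect of prior transfection is shared. To imitate loss of most transfer, connexin 43 depletion itself would have to cut loading by roughly half or more. Lipid complexes enter mainly by endocytosis, so I think that unlikely. Measuring miR-145-5p in the sorted donors would confirm it cheaply.

Next I wonder about mimic reaching the recipient sample another way, through residual lipid complexes or heavily loaded donors slipping through the sort. The immunoblot and monoculture wouldn't reveal either, and both would add background to the two arms and shrink the proportional difference. To hide it, though, that background would have to rival or exceed junctional transfer. Washing and sorting address these routes, and with a non-transferable dye and strict singlet gating, I would expect some residual signal without losing the contrast.

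Finally, could the junctions survive the knockdown? Connexin 43 turns over within hours, and siRNA suppression usually lasts several days, so existing channels should be depleted before co-culture and remain so through its 12 hours. Incomplete knockdown and other connexins make total abolition unlikely, but don't change the expected direction.

I would prespecify that recipient miR-145-5p, normalised to U6 and SW480 monoculture, will be lower with connexin 43 siRNA donors than with control siRNA donors. The control arm should rise well above the monoculture value of one, and effective knockdown should remove most of that excess, moving it towards one without necessarily reaching it. I would run the paired comparison on the log-scale values from the four experiments.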